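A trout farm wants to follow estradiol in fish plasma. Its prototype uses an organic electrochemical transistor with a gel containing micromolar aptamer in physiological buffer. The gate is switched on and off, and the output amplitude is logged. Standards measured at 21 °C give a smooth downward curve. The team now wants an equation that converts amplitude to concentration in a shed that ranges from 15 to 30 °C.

Begin with what generates the signal. The DNA layer has capacitance C ≈ εA/t, for permittivity ε, area A and thickness t. Refolding can change t, so neutral estradiol can register even in a dilute gel at physiological salt.

In a simple model, a fraction f of unbound aptamers already has the binding shape, with capacitance Cb, while the remainder averages Cu. At free ligand concentration c, occupancy is c/(KD + c), giving

ΔC = (1 − f)(Cb − Cu)·c/(KD + c).

Both f and Cu can depend on temperature. The response vanishes as f approaches one and reverses if Cu crosses Cb, with binding intact. The 21 °C curve therefore cannot be assumed to hold elsewhere.

For small changes, amplitude follows ΔC, so fit the signed response ΔV − ΔV₀ = Rmax·c/(KD + c) separately at controlled gel temperatures of 15, 18, 21, 25 and 30 °C. Use stable blanks ΔV₀ at each, triplicate gels and nonspecific DNA controls. If Rmax fades or changes sign, switch aptamers or thermostat away from that region.

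This mechanism is inferred from limited cortisol work. Check that non-faradaic impedance shows capacitance reversing whenever your signal does.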